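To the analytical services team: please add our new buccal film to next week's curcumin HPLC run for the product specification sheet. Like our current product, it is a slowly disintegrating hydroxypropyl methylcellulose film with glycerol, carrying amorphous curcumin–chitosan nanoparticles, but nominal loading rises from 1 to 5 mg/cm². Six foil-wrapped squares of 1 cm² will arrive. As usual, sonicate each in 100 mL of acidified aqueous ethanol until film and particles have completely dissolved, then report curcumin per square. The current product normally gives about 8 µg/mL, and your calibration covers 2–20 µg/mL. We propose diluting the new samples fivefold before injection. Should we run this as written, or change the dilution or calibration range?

A 1 cm² square at the new loading contains a nominal 5 mg of curcumin, giving 50 µg/mL in 100 mL. Fivefold dilution brings this to 10 µg/mL. The current product gives about 8 µg/mL against a nominal 10, so the same proportion in the new film would also give about 8 µg/mL after dilution. The calibration then spans 1 to 10 mg per square, comfortably covering any plausible content.

The higher loading could matter if the extraction approached saturation, since dilution afterwards cannot recover undissolved material. Curcumin is very poorly soluble in water, but 50 µg/mL is modest for an aqueous ethanol extraction solvent. Slow disintegration and entrapment in the particles would matter in a timed release test. Here, sonication continues until both film and particles have dissolved, so any extra resistance lengthens preparation without lowering the result.

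Additional chitosan is also unlikely to interfere. The acid keeps it soluble, and even if it rises in proportion to the curcumin, dilution returns its injected concentration to the present level. The cellulose polymer and glycerol are diluted too. Curcumin degrades mainly under neutral to alkaline conditions or light, and the acidified solvent and foil wrapping already address these.

The existing gap between 8 and 10 µg/mL could reflect manufacturing loss or analytical recovery, but nothing in this change suggests a new bias. The specification calls for measured content, and six squares will give a mean and an indication of its spread.

Run the method as written, with the fivefold dilution and the existing 2–20 µg/mL calibration. The injected samples should read about 8–10 µg/mL, corresponding to 4–5 mg of curcumin per square, and there is good reason to be confident that they will fall well within range.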